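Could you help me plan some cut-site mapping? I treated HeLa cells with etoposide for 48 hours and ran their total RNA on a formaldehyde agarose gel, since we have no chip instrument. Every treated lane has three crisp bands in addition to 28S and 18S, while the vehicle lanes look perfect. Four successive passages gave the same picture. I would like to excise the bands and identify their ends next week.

Mapping now could credit etoposide with a pattern shaped by Mycoplasma. On gels as on chips, chemotherapy typically smears the rRNA of clean cells, whereas infection can yield crisp bands. Successive passages would share an infection, and perfect vehicle lanes cannot exclude it.

First, test these cultures by Mycoplasma PCR. If they are positive, repeat with clean or cured and retested cells. A smear replacing the bands implicates infection. This effect's generality is uncertain, and apoptosis also makes discrete fragments, so map the bands if they persist in clean cells.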